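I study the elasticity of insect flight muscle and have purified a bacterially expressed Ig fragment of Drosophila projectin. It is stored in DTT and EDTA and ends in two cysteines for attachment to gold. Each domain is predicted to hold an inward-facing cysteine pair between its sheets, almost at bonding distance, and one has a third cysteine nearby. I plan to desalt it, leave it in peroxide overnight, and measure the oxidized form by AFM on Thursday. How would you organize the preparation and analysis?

Put copper in that overnight reaction. However close together they are, cysteines enclosed by the fold can resist peroxide for days, so you could spend Thursday pulling mostly reduced protein.

First remove both the DTT and the EDTA, which would bind the catalyst. Add 1 mM CuCl₂ with 0.3% hydrogen peroxide, and keep one aliquot at 4 °C and another at room temperature, since some domains may need warmth. Next morning, give each 20 mM TCEP for 30–60 minutes on ice. The terminal thiols are restored, while well-buried disulfides persist. Finish with size exclusion into 10 mM HEPES at pH 7.2, 150 mM NaCl and 1 mM EDTA.

Predict the step for each possible pairing by subtracting 0.4 nm of contour length per enclosed residue and converting to extension at your force. Divide shortened unfolding steps by all unfolding steps, excluding delayed rearrangements caused by the third cysteine. Pull hard and long enough to open reduced domains too.

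The recipe comes from titin, so compare against untreated projectin and check mass and aggregation for damage.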